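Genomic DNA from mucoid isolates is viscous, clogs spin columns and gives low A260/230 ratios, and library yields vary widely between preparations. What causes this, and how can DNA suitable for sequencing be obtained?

The usual cause is capsule or other extracellular polysaccharide copurifying with the DNA. It blocks the membrane and hinders washing, leaving carbohydrate and guanidine salts that lower A260/230. The viscosity also makes pipetting and bead cleanups inconsistent, hence the variable libraries. I would start with fewer, washed cells and move to CTAB for isolates that still fail.

1. Harvest young cultures. Take about 1 mL at an OD600 of 0.5 to 0.8 from a medium without added sugar, such as LB if the organism grows in it.

2. Wash before lysis. Spin at about 12,000 g for 5 to 10 minutes, remove the slime without losing the loose pellet, and wash twice in PBS or 1 M NaCl.

3. For moderately mucoid isolates, use half the usual column input, digest fully with proteinase K and RNase A, and add an extra ethanol-based wash and a dry spin.

4. For stubborn isolates, lyse with SDS and proteinase K, bring NaCl to at least 0.7 M, add CTAB to 1% and heat at 65°C for 10 minutes. Add the salt first, because CTAB precipitates DNA at low salt. Extract with chloroform and isoamyl alcohol (24:1) in a fume hood until the interface is clear, precipitate with 0.6 volumes of isopropanol, and wash twice with 70% ethanol.

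5. Dissolve or elute in 10 mM Tris at pH 8 and quantify by Qubit. Aim for an A260/280 of 1.8 to 2.0 and an A260/230 above about 1.8.

Existing preparations may be recoverable. A free-flowing sample with a low ratio probably contains salt, which a 1x magnetic bead cleanup removes. One that stays slimy at a modest DNA concentration probably contains polysaccharide and needs CTAB. If you want to avoid chloroform or need long reads, gravity-flow anion exchange columns are a good alternative.

Try the method on your two or three worst isolates, right through library preparation, before committing the whole batch.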